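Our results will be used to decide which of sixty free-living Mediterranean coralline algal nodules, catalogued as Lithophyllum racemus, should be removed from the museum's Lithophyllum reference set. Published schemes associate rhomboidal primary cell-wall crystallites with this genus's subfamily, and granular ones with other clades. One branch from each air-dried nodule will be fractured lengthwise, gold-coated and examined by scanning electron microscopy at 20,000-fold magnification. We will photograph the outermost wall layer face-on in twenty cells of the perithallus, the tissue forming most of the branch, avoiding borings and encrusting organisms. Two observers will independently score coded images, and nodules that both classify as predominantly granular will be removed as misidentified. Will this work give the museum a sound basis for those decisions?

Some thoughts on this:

The images will show crystallite shape in the outer wall of perithallial cells. To remove a nodule, the museum has to believe that the shape was scored correctly, that it is original, and that a true Lithophyllum would not show it there. How secure is each belief?

Could the scoring be noisy? Twenty cells from one branch are not fully independent, but coded images and agreement between two observers should make chance misclassification uncommon. Could preparation create granules? At 20,000-fold magnification, a crystallite a tenth of a micrometre across appears two millimetres wide, and an ordinary gold coat is much thinner than the crystallite. Edges might soften, but clear rhombs should remain recognisable. Alteration also seems a minor concern, since calcite tolerates air-drying and bored areas are being avoided.

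Would a correctly identified L. racemus necessarily show rhombs in this tissue, though? The scheme describes a subfamily, and nothing here establishes that it holds for the perithallus of this species. Crystallites grow within an organic wall matrix, so their shape depends on local chemistry and available space as well as ancestry. Surface cells and buried cells can differ in both, as can related species. If this species normally has granular perithallial walls, both observers would correctly record granules and the museum would discard authentic specimens. Findings on whether Lithophyllum's perithallial walls look granular are mixed from one lab to another. Would the results expose that mistake? They would not, because all sixty identities are in question. Fifty granular nodules could mean either widespread mislabelling or an unsuitable character.

As it stands, I am fairly confident the work would not justify removals, although I cannot say which shape the species will show. I would first apply the identical protocol to a few DNA-confirmed L. racemus nodules and confirmed lookalikes from other clades, proceeding only if their perithallial walls separate cleanly. Even then, I would confirm each granular nodule by DNA or conventional anatomy, such as cell fusions versus secondary pit connections, before it leaves the reference set.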